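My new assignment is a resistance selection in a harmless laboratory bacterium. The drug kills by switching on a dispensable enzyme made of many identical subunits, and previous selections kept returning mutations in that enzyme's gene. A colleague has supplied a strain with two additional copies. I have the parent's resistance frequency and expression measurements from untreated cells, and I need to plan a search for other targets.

I can't count on fewer colonies. A missense subunit that assembles incorrectly can lock healthy subunits into dead complexes, so one mutated copy may be enough. I'll size a pilot as cells plated times the parent's frequency and run both strains together. I'll also remeasure protein under drug, because an induced native copy could dwarf the additions. Mutation of the strongest copy should give the most resistance, and weaker copies less, so I'll sequence each separately before claiming another target. If the frequency hasn't dropped, I'll revisit the design before plating more.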